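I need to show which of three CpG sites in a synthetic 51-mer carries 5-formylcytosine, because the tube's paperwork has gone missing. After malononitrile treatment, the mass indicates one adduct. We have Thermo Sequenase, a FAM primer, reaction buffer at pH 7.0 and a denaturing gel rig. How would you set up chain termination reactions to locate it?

The usual thought is to treat the adduct as T and push extension with extra dATP, but that increases truncation in every lane. At pH 7.0 your enzyme can add A or G opposite the adduct, and it pauses once it has added A. The most useful change is therefore less dATP and more dGTP.

For a guide, calculate 1.7[dATP]/(1.7[dATP] + [dGTP]). Moving from fourfold excess dATP to fourfold excess dGTP takes predicted A insertion from around 85% to around 30%. The factor comes from KlenTaq, a relative, and the answer is not a stall percentage.

1. Prepare six 10 µL reactions, each containing 4 pmol template, 3 pmol primer and 2 U polymerase. Final nucleotide levels should be **37.5 µM dATP and 150 µM dGTP**, plus 75 µM each of dCTP and dTTP.
2. Make the ordinary ladder with 1.125 µM ddATP in the first, 4.5 µM ddGTP in the second, 2.25 µM ddCTP in the third and 3 µM ddTTP in the fourth. These alone cannot settle your question, because the adduct gives some ddGTP termination, like your unmodified cytosines.
3. Put 112.5 µM 3,7-dideaza-ddATP in the fifth. It may require custom synthesis. Stay at pH 7.0 so that it is protonated and pairs selectively with the adduct, and reduce it if you see bands at template Ts.
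4. Leave the sixth free of terminator.
5. Give them all two hours at 60 °C to accommodate slow insertion, then run them side by side. Your site is the one with a strong fifth-lane band above the sixth-lane background.

A little pausing is tolerable. If there is a lot relative to full-length product, titrate dATP:dGTP downwards while preserving each canonical ddNTP:dNTP ratio, and stop if dATP starvation introduces new bands. The stalled product's mass can reveal which base went in.

Evidence is limited to qualitative reads of short synthetic DNA. Recheck the ratio if you change enzyme, pH or length. Genomic DNA and PCR are unvalidated, and C-to-T conversion assays need the very A insertion this suppresses.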